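Anyone testing honey against bacteria might assume that the activity lost on adding catalase belongs to the honey's peroxide, which this enzyme destroys. However, catalase also weakens inhibition by methylglyoxal, a separate ingredient, for reasons still unsettled. Peroxide can therefore be overcredited, and showing that catalase clears added peroxide will not expose the mistake.

In general, a subtraction measures everything that a reagent disables. A control confirming its intended action says nothing about its other actions.

Consider a worked case.

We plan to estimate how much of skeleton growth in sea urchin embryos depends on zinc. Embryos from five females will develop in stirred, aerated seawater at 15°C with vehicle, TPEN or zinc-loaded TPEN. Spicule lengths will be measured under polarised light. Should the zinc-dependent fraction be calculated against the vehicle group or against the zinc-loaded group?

Both calculations assign the whole of a reagent's effect to one target. TPEN corresponds to catalase, zinc to peroxide, and copper to methylglyoxal. If copper supports skeleton growth, either baseline will exaggerate the zinc fraction. Whether it does so in these embryos has to be tested.

Under aeration, TPEN can strip even tightly bound Cu(I), because oxygen converts the captured metal to Cu(II). Zinc loading blocks this along with zinc removal, so the loaded group cannot separate them. Before calculating anything, divide each female's embryos among vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 loaded with equimolar Cu(I). Establish tolerated doses in seawater and verify copper depletion by mass spectrometry. If PSP-2 shortens spicules and its loaded form does not, report a TPEN-sensitive fraction with copper implicated, and do not call it zinc-dependent.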